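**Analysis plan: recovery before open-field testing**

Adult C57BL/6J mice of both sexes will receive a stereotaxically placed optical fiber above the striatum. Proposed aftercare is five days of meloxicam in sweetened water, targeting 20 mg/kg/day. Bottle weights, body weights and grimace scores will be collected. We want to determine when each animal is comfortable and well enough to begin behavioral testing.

We will replace the proposed meloxicam with carprofen in water, subject to a veterinary-approved pilot. Bottle weights cannot demonstrate coverage, because mice consuming the full meloxicam dose still fall below the estimated therapeutic range toward lights-off. The effect of that dip on pain is undetermined. In unoperated mice of this strain, five days also causes gastrointestinal inflammation in both sexes and sometimes severe illness, chiefly in females. Such illness could be misread as reduced exploration.

Carprofen gives more even exposure, which does not guarantee better analgesia. The pilot will therefore assess four outcomes by sex:

1. Daily weight will be expressed as percentage change from baseline.
2. Plasma drug will be measured after day one in a few mice at the end of each lighting phase.
3. Grimace and wound-directed behavior will be scored morning and evening, with rescue treatment for breakthrough pain.
4. Stomach and small intestine will be examined histologically, even when weight is stable.

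Low evening concentrations, marked weight loss, uncontrolled pain or gut injury will trigger revision. Serial meloxicam injections will not be the fallback, as no safe, continuous schedule is established. The main cohort will start once the pilot passes, and each mouse will enter testing when its weight and pain scores have recovered.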